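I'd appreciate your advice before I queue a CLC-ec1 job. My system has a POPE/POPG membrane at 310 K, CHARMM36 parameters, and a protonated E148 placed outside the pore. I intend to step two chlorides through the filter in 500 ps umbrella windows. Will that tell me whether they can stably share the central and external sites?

Your windows will record ion positions under whichever F357 rotamers they happen to sample. F357 binds through its backbone, but the shared-site minimum appears with χ1 held near −160°, and disappears near −70° or with χ1 free in windows this short.

Make a separate map restrained at each angle. Also profile χ1 at every occupancy, beginning from both rotamers. Each map is conditional, so the rotamers still need weighting. I suggest trying a simultaneous bias on χ1 and the ions. Once both starts agree, integrate out χ1 and judge stability there.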